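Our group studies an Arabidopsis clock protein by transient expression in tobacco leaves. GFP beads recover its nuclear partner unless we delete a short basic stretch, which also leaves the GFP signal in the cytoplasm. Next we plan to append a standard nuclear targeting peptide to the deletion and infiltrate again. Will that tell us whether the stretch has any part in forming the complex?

Restored recovery would not settle it, since the appended basic peptide could conceivably replace your stretch in binding, however far away it sits. Evidence for this concern is limited, so test your protein directly.

Provided the stretch is a classical monopartite signal, mutate just the third of its four core residues, which importin needs least. Try alanine and something more conservative, appending nothing. Confirm nuclear GFP, then compare pull-downs with wild type and the deletion. A nuclear variant that drops the partner implicates the stretch beyond targeting. Continued binding cannot exclude that role.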